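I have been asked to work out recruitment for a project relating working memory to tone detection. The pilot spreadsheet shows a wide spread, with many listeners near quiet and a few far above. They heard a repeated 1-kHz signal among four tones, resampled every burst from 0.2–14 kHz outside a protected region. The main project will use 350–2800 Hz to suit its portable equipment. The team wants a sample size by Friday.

I cannot borrow that spread. Density arithmetic would merely add a few decibels to everyone, but three octaves around the signal can take away the easy segregation my good listeners enjoy. Thresholds could climb around 20 dB while poor listeners barely move, perhaps halving the spread we hope to explain. Those sizes are uncertain, so I will request an interleaved pilot of both ranges, plus matched maskers within a third of an octave of the signal. If narrow-range thresholds approach that reference, little segregation advantage remains to correlate. I will base recruitment on the narrow-range variance.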